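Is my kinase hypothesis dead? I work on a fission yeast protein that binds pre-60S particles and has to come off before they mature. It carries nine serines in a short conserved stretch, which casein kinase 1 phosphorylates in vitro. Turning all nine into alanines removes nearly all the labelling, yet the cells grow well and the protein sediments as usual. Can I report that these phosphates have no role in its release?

Data like yours can arise in two ways. Either the phosphates are unnecessary, or your substitutions removed both the release signal and some of the binding that made a signal necessary. A loosely held protein might still do its job and then leave unaided, looking entirely normal.

To separate these, make fewer changes. Choose a core using conservation, mapped sites and the three-residue spacing that this kinase favours. Build alanine mutants of that core, of overlapping pairs inside it, and of the core with one adjacent serine, plus a core glutamate mimic. If there is no obvious core, use both halves and an overlapping middle segment. Run them all alongside wild type and your nine-site mutant, and next time include them in the first round.

Look for increased particle association with stalled maturation. If a subset is stuck while the full mutant is healthier despite taking up less phosphate, suspect bypass. The support for this is just one protein, with reduced affinity inferred, so test whether your full mutant washes off particles at lower salt.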